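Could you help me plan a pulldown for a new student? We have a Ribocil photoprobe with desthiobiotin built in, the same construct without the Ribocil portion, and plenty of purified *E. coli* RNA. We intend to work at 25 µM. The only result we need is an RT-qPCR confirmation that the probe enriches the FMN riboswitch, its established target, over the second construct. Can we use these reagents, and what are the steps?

You are measuring one established target by RT-qPCR against a ligand-free version of the same probe. That is a job your reagents can do.

Built-in desthiobiotin causes trouble when people use it to discover targets. Such a probe can collect substantial unrelated RNA while still passing target competition, and at high dose without rRNA depletion it can miss a target in sequencing. For that purpose I would crosslink an alkyne probe and attach the tag afterwards. You are not searching a transcriptome, and your control already measures what the construct captures without Ribocil, whatever the cause of that capture.

1. Refold one batch of RNA and divide it into equal portions of 5–10 µg. Save some as input, and prepare independent replicates.
2. Add the full probe to one portion and the ligand-free construct to another, both at 25 µM. Give a third DMSO alone, keeping the solvent concentration equal throughout.
3. Incubate for 30 minutes at 37 °C in the dark.
4. Irradiate all tubes at 365 nm for 15 minutes, at the same distance from the lamp.
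5. Ethanol-precipitate the RNA to remove free probe, and redissolve it.
6. Capture on equal amounts of streptavidin beads, wash identically, elute and clean up the RNA.
7. Run RT-qPCR for the riboswitch on eluates and input, including controls without reverse transcriptase.
8. Calculate enrichment as 2 raised to the power of the ligand-free Ct minus the full-probe Ct, assuming equal inputs and near-perfect amplification efficiency.

The ligand-free sample may recover more RNA than DMSO does, which is why it serves as your denominator. Reproducible riboswitch enrichment above it is the confirmation you want. Go ahead with the two compounds you have.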